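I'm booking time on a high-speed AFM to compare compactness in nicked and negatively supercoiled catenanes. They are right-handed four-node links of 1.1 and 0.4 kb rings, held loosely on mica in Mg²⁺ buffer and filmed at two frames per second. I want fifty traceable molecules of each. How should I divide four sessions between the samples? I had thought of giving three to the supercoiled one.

That split presumes that the more strained sample will be the more tangled. On a surface, though, strain can stop producing visible coils while still preventing folds that another constraint would cause.

Mg²⁺-treated mica removes most plectonemic crossings from small DNA, and negative supercoiling probably blocks the positive loop favored by right-handed linking. You could be giving the least time to the harder sample.

In conventional liquid AFM of similar catenanes, the nicked ones cluster more. Your mobile molecules may differ, so split the first session equally, and include nicked and supercoiled unlinked plasmids to gauge surviving writhe. Allocate the rest according to each sample's traceable fraction, being prepared to favor the nicked one. Score compactness on all molecules before selecting your fifty, because dropping clusters could erase the difference you're after.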